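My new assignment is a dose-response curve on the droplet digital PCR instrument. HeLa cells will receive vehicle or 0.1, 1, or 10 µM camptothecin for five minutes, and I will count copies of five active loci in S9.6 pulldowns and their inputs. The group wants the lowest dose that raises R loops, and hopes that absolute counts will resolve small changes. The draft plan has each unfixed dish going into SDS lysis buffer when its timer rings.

Droplets can only count what survives extraction, so I need to think about the harvest first. Higher doses trap more topoisomerase I on cut DNA. If I add SDS then, those cuts become permanent nicks, which probably allow adjacent hybrids to unwind. The loss could grow with dose while barely touching the vehicle, flattening the very curve I want. The enzyme needs a chance to reseal.

1. When each timer rings, I will aspirate and rinse with prewarmed PBS.
2. I will return the dish to 37°C in drug-free medium for 15 minutes, staggering the starts so that every dose and the vehicle wait equally long.
3. I will then aspirate, scrape into room-temperature SDS/proteinase K, and purify and fragment the DNA.
4. Before taking inputs and immunoprecipitating, I will mix in a hybrid-containing spike-in. I will also run RNase H controls, although neither measure exposes extraction losses.
5. From dilution-corrected counts, percent input is 100 times pulldown copies divided by total input copies. I will divide this by the spike-in's percent input, then express each dose relative to vehicle.

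Fifteen minutes is only a starting value, supported at selected loci, so I will pilot the top dose with and without recovery. I expect more induction with it.

Sister dishes will tell me whether resealing is finished. I will lyse them in 1% SDS with no protease, sonicate, and chill on ice with 0.1 volume of 2.5 M KCl. Counting my loci in the washed, deproteinized precipitate measures protein-linked DNA. If that stays elevated, I will try other waits and keep the shortest that approaches baseline.

Hybrid levels could also drift during the wait. To confirm that an increase exists at five minutes, I will crosslink separate cells at that moment for R-ChIP, using inactive RNase H1. The curve's legend will state both the pulse and the recovery.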